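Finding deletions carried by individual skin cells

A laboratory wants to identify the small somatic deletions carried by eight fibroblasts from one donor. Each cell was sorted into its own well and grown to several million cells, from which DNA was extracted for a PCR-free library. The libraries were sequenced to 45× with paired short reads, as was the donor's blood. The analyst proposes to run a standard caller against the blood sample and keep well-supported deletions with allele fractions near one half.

The choice of analysis depends on how the DNA was copied. When one cell's genome undergoes multiple displacement amplification, chimeric molecules imitate deletions, and candidates must be tested for linkage to nearby heterozygous SNPs. Because alignment errors make some true deletion reads resemble reference, that test has to tolerate one discordant read on the deleted haplotype, with a fitted threshold for each cell to contain false calls.

These genomes were copied by dividing cells, and the libraries were made without PCR. There are no amplification chimeras to separate out, and an occasional mislabeled read only nudges an allele fraction. The analyst's proposal is sound, and it proceeds as follows.

1. Align the clones and blood to the same reference, mark duplicates, and confirm sample identity and even coverage.

2. Run a somatic indel caller on each clone with blood as the matched normal. Add a caller that uses split reads and discordant pairs if longer events are of interest.

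3. Apply the ordinary filters for mapping quality, read support, strand bias and repetitive sequence.

4. Remove deletions found in blood, and set aside sites where blood coverage is too low to exclude inheritance.

5. Plot the allele fractions. In diploid regions, a heterozygous deletion in the founding cell should lie near one half, with scatter from sampling and a modest bias toward reference. Substantially lower fractions suggest events that arose during culture. Treat single-copy regions separately, since founder deletions there approach a fraction of one.

6. Inspect the alignments, and check longer deletions for reduced depth and loss of heterozygosity. Confirm important calls by PCR across the junction in a fresh extract.

7. Report each clone's deletions together with the amount of genome that was callable in both it and the blood.

Calls need no neighboring SNP. Requiring one would discard most of the usable genome for little benefit.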